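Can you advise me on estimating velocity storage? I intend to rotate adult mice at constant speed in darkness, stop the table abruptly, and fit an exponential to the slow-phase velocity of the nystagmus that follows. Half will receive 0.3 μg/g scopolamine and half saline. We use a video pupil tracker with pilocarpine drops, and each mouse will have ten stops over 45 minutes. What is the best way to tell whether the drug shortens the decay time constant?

Secure the pupil signal first, because gaps in a brief decay make its time constant unreliable. Pilocarpine alone reportedly fails to stop excessive dilation after scopolamine, though the support is only anecdotal. You could therefore lose data mainly from the treated group. Delaying will not help, as the dilation lasts 90 minutes or more.

Add brimonidine 0.2%/timolol 0.5% to the pilocarpine in both groups. This permits dark tracking at your dose, and matching the drops keeps them out of the drug comparison.

Pilot a few scopolamine-treated mice with the smallest volume that covers the eye, recording pupil diameter, lost frames, alertness and temperature through all ten stops. Repeat on another day with pilocarpine only. Since the drops' influence on the reflex is unknown, also compare both preparations in a few saline mice, on separate days in balanced order.

Keep plain pilocarpine if it tracks well throughout. If the combination depresses control responses, alertness or temperature, adjust it and pilot again. Otherwise, give it to every mouse, then fit the decays and compare time constants.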